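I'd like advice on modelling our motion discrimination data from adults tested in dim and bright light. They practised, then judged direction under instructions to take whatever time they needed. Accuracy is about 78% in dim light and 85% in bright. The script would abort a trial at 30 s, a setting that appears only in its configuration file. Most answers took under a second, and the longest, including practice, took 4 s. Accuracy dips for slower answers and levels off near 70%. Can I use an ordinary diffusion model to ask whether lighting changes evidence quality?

Yes, go ahead with the ordinary model. A response window becomes a problem when people can learn it and it presses on their natural response times. They may then relax their evidence requirement as the end approaches, even with no penalty, so that they rarely miss and their last answers are close to guesses. Your participants were never told about the 30 s limit and never came near it. They had no deadline to adapt to, and a dip followed by a plateau is what fixed bounds with drift variability predict.

1. Tabulate trial counts, accuracy and response times for each person and light level. Remove equipment faults and obvious anticipations by one rule for both conditions, and keep the valid slow answers.

2. Fit choices and response times jointly for each person by maximum likelihood. Estimate drift rate, boundary separation and nondecision time, keeping the bounds constant within a trial. Include between-trial drift variability, which lets trials with poor evidence be both slower and less accurate. No correction for the abort is needed.

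3. Let drift differ between light levels. Use BIC to compare this with versions in which nondecision time or boundary separation also differs, since dim light can slow sensory encoding or change caution.

4. Simulate from the fits and overlay the observed accuracy in each response time bin, along with the correct and error response time quantiles. Evidence on whether bounds stay constant is mixed across labs, so use this routine check to confirm that they suit your data.

5. Report the within-person difference in drift with its confidence interval. That answers your question about evidence quality.

Plot accuracy only across the times you observed, and report the plateau as it stands. There is no reason to extend the curve to 30 s or bend it towards 50%.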